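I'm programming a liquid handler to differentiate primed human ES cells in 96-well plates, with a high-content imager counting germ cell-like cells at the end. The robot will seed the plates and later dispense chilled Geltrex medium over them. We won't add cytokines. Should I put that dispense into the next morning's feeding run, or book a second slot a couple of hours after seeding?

Most people would try the morning run first, since it saves a booking and lets the cells settle. However, next-day overlays give mainly amniotic tissue or epiblast-like cysts on day 5, without germ cell-like cells. The two-hour schedule gives a few percent by day 3, so book the second slot.

Have the robot seed 30,000 cells/cm² onto 1% Geltrex in mTeSR plus 10 µM Y-27632. At two hours, exchange half the columns into 4% (v/v) Geltrex medium, still with inhibitor. At 24 hours, switch all columns to 4% Geltrex without inhibitor, then repeat that feed daily. Fill duplicate plates from one reservoir of cells, and fix one on day 3 and one on day 5.

Set the imager to report the fraction of all nuclei co-expressing TFAP2C, NANOG and SOX17. A cyst-shape classifier won't answer your question.

The hour of addition is probably what matters, although this layout can't separate it from matrix and inhibitor being present together. If the early columns clearly win on both plates, save that entire program as your production run.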